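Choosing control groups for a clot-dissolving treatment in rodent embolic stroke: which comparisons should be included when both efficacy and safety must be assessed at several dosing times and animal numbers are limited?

I'd use a concurrent vehicle control and your treatment at each dosing time, plus alteplase at the earliest and latest times. With limited numbers, two well-filled time points, such as one and four hours after embolization, tell you more than four thin ones.

In order of priority, the comparisons are:

1. Treatment versus time-matched vehicle gives you efficacy and shows whether bleeding exceeds the spontaneous rate. Match the volume, infusion and anesthesia.
2. Treatment versus early alteplase benchmarks efficacy and confirms that your clots can be lysed. The usual rat dose is 10 mg/kg, with 10% as a bolus and the rest over 30 minutes.
3. Treatment versus late alteplase benchmarks safety, because delayed thrombolysis is where hemorrhage and swelling emerge. You need this to claim that your drug is safer.
4. Three or four shams are worthwhile if behavior or tissue markers need a baseline.

That makes six main groups. Twelve per group detects about a 30% infarct reduction if the SD is 25% of the mean, but embolic models are often noisier, so use your own variance and allow around 20% for losses.

If that is too many, share one vehicle group across times. Giving every animal an infusion at both times, with vehicle in the unused slots, makes this valid and preserves blinding. If your drug is an add-on to alteplase, use vehicle, each drug alone and the combination, concentrating on the late time.

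Vehicle animals mostly stay occluded, so a worse outcome after late dosing could reflect reflow itself as well as drug toxicity. In hypertensive rats, reopening around six hours without any drug can give larger next-day infarcts than permanent occlusion, though this varies between labs and models. If your late arm does worse than vehicle, check in a mechanical occlusion model, comparing permanent occlusion with release at that time plus either vehicle or drug.

Get efficacy and safety from the same animals by recording recanalization, neurological score, edema-corrected infarct volume and bleeding. Photograph slices before staining, and measure hemoglobin in saline-perfused tissue, since a continuous measure has more power than counting hemorrhages. Mortality will be descriptive at these numbers.

Randomize only after confirming occlusion, and test the treatment-by-time interaction instead of comparing separate p values. Necropsy every early death and keep it in the outcome analysis, because dropping fatal bleeds can make a harmful late dose look protective.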